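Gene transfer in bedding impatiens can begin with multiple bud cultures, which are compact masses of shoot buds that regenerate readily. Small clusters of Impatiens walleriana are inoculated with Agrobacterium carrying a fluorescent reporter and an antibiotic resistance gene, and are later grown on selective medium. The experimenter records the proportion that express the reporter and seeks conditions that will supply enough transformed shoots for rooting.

The decisive choice is how long tissue and bacteria remain together before selection. Convention allows two or three days, largely to prevent overgrowth. For these clusters that is too brief, and expression is rare or absent. Six or seven days brings it to roughly a third of explants, for reasons that remain unknown.

Low moisture makes the longer period workable. Ten inoculated clusters are placed in a 100 mm dish on filter paper bearing about 40 µL of inoculation medium, without agar. Bacterial growth can then be contained for up to ten days. The dishes are incubated for six days at 24°C in darkness, with checks for drying, before transfer to multiplication medium with 50 mg/L kanamycin and 250 mg/L carbenicillin. Drying the paper while retaining the short schedule wastes the protection.

The evidence is modest, and no gain from exceeding six days is established. A new cultivar should be checked over three to nine days. Other species may peak near day three or be overrun soon afterwards.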